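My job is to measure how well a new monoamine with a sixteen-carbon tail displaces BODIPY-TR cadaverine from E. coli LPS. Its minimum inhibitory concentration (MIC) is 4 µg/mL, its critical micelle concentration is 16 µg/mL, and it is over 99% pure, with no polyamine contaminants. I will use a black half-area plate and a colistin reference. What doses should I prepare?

A highly charged impurity could mimic binding, but the purity rules that out. What matters more is that this molecule assembles with others, and assemblies can conceal a signal as concentration rises. A folded protein that clumps loses its core's magnetic resonance peaks, and passes for unfolded. If I push my dose up, I could similarly lose fluorescence and call a good binder weak.

Would staying under 16 µg/mL protect me? Not reliably. The few such amines examined can lose signal from about twice the MIC, below their own micelle threshold, probably because they form mixed micelles with LPS in which the probe self-quenches. My LPS-free blank wouldn't warn me. They can also displace much of the probe at just a quarter of the MIC. So I'll prepare 0.5, 1, 2 and 4 µg/mL, check that every step increases the signal, and keep any decline out of the fit.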